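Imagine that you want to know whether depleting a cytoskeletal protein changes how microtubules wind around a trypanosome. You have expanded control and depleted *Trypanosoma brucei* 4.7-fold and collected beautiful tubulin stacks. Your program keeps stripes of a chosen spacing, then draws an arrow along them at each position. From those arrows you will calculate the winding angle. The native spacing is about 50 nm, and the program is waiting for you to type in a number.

You are tempted to type 235. But a tight filter there discards the corset, and your arrows may follow noise. Expect those microtubules to be roughly 300 nm apart. That looks like sixfold expansion, in a cell whose length and nicely round axonemes agree with the gel. One structure simply cannot calibrate another.

So, before measuring angles, measure spacing. Take about ten flat patches beside the coverslip, average just the corset slices, and compute their two-dimensional Fourier transforms. Look perpendicular to the microtubules, and look widely, from 0.8 to twice your prediction. Write down the strongest band's limits, remembering that period is one over frequency. Now transform that band back. Do you see your stripes? Transform everything else back. Have they mostly gone?

Then centre your filter on the measured mean and cover the spread, perhaps 240–380 nm. The 300 figure has limited support, so check controls and depleted cells separately. Report period over native spacing alongside the gel factor. Now your arrows follow microtubules, and you can compare their angles.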